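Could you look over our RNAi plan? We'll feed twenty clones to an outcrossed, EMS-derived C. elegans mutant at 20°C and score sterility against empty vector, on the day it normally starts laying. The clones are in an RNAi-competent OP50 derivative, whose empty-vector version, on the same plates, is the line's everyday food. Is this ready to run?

You are relying on a mutagenised stock's usual schedule, and such stocks can harbour defects that appear only when conditions change. In feeding RNAi, that change is ordinarily the move from OP50 to HT115. A background mutation in the copper importer chca-1 is almost harmless on the first and doubles development time on the second, so immature worms could pass for sterile ones. That is why lines making the move are validated on pure HT115 against an independent allele.

Your worms make no such move. Their control plates are the conditions in which you already know their schedule, so there is no new diet to expose anything. Run it as planned, scoring each clone against empty vector on the usual day.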